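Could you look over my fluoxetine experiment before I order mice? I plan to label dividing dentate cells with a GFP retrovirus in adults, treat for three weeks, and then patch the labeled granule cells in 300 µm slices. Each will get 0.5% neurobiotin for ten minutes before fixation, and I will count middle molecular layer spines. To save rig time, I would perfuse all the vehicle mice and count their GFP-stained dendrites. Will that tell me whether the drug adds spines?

You need vehicle mice on the rig too. Filled, slice-fixed granule cells of this age yield just over half the density of perfused ones, and strong fluorescence is no guarantee against that. Your design could make a real gain look like a loss.

I would start with filled fluoxetine cells against filled vehicle cells, keeping tracer, brightness, time after cutting, fill length and fixation comparable.

Before borrowing any perfused numbers, perfuse some mice from both arms. Use the same anti-GFP stain on their sections, on unpatched slice cells and on filled cells, and count at equal cell age, layer and depth. Count neurobiotin separately.

If filled and perfused densities match, use the perfused baseline as it stands. If only neurobiotin counts are low, the deficit follows the label, so try counting GFP throughout. If GFP counts also drop, whether in all slice cells or only patched ones, keep the densities apart. In that case, transfer the fluoxetine-to-vehicle ratio only if both preparations agree on it.

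Order enough mice to patch both arms.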